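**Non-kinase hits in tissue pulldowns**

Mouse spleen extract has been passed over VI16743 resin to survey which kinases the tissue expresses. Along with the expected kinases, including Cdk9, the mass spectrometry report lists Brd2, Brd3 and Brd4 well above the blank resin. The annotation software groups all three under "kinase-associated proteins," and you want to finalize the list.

**Likely cause:** The resin may be binding their bromodomains. Chemically diverse kinase inhibitors, including VI16743, enrich this trio, and a recognizable acetyl-lysine mimic is not required. Cdk9 is weak evidence for indirect capture because broad-spectrum resins collect it anyway, and Brd2 and Brd3 lack Brd4's Cdk9-recruiting motif.

**Action:** Relabel all three "putative direct binder; indirect capture not excluded." The VI16743 evidence is enrichment alone, so titrate a BET bromodomain inhibitor and, separately, a selective Cdk9 inhibitor. Direct binding is supported if the first removes them and they stay when the second removes Cdk9.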